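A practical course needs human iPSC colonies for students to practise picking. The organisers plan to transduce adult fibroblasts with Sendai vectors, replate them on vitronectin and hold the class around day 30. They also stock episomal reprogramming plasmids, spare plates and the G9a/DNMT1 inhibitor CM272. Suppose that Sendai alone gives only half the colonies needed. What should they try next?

Model answer. Adding the enhancer would expose cells to a drug while they are hosting a vector that must keep copying its RNA. Anything that rouses antiviral defences can stop that copying, and an enhancer is useless once the factors it assists have gone. CM272 induces interferon response genes in fibroblasts and cannot reprogram them itself. This is probably why adding it after Sendai transduction can turn a modest yield into none, which would leave the class nothing to pick.

The drug roughly triples lentiviral yields without raising transgene expression, and helps plasmids similarly, but that benefit cannot be assumed for Sendai. The organisers should either scale up Sendai without CM272, or transfect the plasmids and then treat, starting at 200 nM for 48 hours beside a vehicle control. Extra wells of the Sendai and drug combination are unlikely to help.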